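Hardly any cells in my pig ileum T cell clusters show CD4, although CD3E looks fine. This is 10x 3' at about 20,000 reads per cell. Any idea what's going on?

Most likely it's ordinary dropout, on top of a tissue where many T cells really are CD4 negative. CD4 mRNA is much less abundant than CD3E, so at your depth it often appears in only a minority of true helper cells. I'd consider these causes in order:

- CD4 is being undersampled. The few positive cells should concentrate in clusters with CD40LG, IL7R or ICOS and little CD8B. Subcluster the T cells, sum counts per cluster, and label whole clusters on that pattern. Don't exclude cells for having CD8A, because activated and memory pig CD4 cells commonly express it.

- You mostly captured other T cells. Pig ileum is rich in CD8 and gamma delta cells, especially in the epithelium. Check CD8B and TRDC, bearing in mind that TCR genes may be unnamed or missing from your reference. If these account for most cells, include a collagenase digest of the lamina propria or sample Peyer's patches next time.

- The reference is missing CD4 reads. Some pig gene models have truncated 3' UTRs, so 10x reads land beyond the annotated end and go uncounted. Suspect this if CD4 is almost zero even in convincing helper clusters. Extend the model to cover the reads without overlapping the next gene, or try the alternative Ensembl or NCBI annotation, then recount.

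The quickest way to separate these is a dot plot of those markers, followed by a look at CD4 in your BAM file in IGV. A pile of reads on the correct strand just past the gene's end points to annotation, while sparse, correctly assigned reads in helper clusters point to dropout.

I'd only sequence deeper if saturation is low, say under 50%. If you need a reliable CD4 percentage, run flow cytometry for CD3, CD4, CD8 alpha and gamma delta TCR on a matched preparation. Some pigs carry a CD4 variant that common antibodies miss, so check the clone if one animal looks entirely negative.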